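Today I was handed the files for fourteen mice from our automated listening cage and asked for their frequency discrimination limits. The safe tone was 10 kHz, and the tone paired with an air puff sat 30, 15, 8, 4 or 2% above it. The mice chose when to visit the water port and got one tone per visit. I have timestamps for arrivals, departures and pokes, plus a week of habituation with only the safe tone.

My scoring will treat no poke as a decision, but a mouse that pops in and straight out probably never wanted water. Leaving those visits in would pad the false alarms, pull d′ down and make the limits look too coarse.

The habituation week should expose them, because there was nothing to avoid yet. I'll overlay duration histograms for visits with and without pokes. If there is a sharp early peak with hardly any pokes, I'll write down its upper edge now, before any d′ can sway me. Everything shorter goes, under either tone, even if it contains a poke. Longer pokeless stays remain.

For each mouse and step, I'll take H from punished visits and F from the same days' safe visits, each as (pokeless + 0.5)/(total + 1). Then I'll interpolate to z(H) − z(F) = 1, with z the inverse normal.

My worry is that the tone is already playing when they leave, so I may be deleting real escapes. I'll compare losses between tones, check that hits hold up, and hand back limits with and without the cut.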